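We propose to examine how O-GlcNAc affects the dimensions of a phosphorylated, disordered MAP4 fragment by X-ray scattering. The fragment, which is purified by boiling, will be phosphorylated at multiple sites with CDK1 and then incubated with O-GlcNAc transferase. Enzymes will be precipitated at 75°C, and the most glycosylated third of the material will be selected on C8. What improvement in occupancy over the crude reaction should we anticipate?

Review. Heating is unlikely to harm a fragment that already survives boiling.

I am less comfortable with placing the most delicate separation at the point where the sample is most complicated. Partial reaction at several sites turns one species into dozens, each with its own elution position. A further small modification may then merely move a molecule into the company of different molecules that lack it.

CDK1 would generate those species here, and GlcNAc would supply the small displacement. In the related protein tau, as few as four or five phosphates abolish detectable sugar enrichment on C8, probably through this kind of overlap. My expectation for MAP4, which is only a suspicion, is little or no improvement. Because scattering averages over all molecules, the remaining sugar-free chains could make a real structural effect look negligible.

Tau is best glycosylated, enriched on C8 and recycled through the transferase before any kinase is added. Phosphorylating it first raises glycosylation just 1.4-fold or so, and glycosylating first scarcely affects total phosphorylation by ERK2. Neither fact can be assumed for MAP4 and CDK1, so please add two small trials. Fractionate glycosylated fragment with and without prior phosphorylation, and see whether sugar content varies across either peak. Then give CDK1 enriched and unglycosylated fragment, comparing mass gains at 80 Da per phosphate. If enrichment is better without phosphate and the kinase tolerates the sugar, budget for two rounds of glycosylation and fractionation, followed by CDK1.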